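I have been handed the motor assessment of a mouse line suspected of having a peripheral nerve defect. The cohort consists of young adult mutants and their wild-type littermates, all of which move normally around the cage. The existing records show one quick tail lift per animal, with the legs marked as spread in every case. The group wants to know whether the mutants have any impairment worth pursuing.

I should first ask what those lifts could have detected. They would have caught severe disease, but in young animals that walk well I expect something slight, if anything. Such mice can stay spread for one or two minutes and then narrow slowly, while wild types usually last six. I need to see the later minutes before I say no.

Could I just repeat the quick lift many times? I cannot assume so. If tiring causes the narrowing, which is unproven, each rest might let the animal recover. I also want degrees, since a clasping category might hide a partial change.

My plan has five steps.

1. I will secure ethical approval, then film a single six-minute suspension of each mouse from a rigid mount, keeping its underside visible. Distress ends the session.
2. I will write down my scoring rules beforehand. At ten-second intervals, I will take the angle formed by the two heels at the base of the tail, discarding frames where the mouse twists or climbs. This is a practical choice that has not been validated.
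3. With genotypes concealed, I will average the readings at 1–2 minutes and at 4–5 minutes for every animal.
4. I will compare genotypes at both times, with mice as my replicates. The late angle is my primary outcome, and late minus early will describe the progression.
5. I will get the normal range, and the variance for planning numbers, from our wild-type littermates. If they tend to close as well, I must examine my rig and the strain background.

The windows were drawn from one model at one age, so I will also chart all six minutes. If the mutants narrow, I will want rotarod and nerve conduction results before blaming their nerves. If they do not, I will report "no closure during six minutes" at this age, and explain that neuropathy remains possible.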